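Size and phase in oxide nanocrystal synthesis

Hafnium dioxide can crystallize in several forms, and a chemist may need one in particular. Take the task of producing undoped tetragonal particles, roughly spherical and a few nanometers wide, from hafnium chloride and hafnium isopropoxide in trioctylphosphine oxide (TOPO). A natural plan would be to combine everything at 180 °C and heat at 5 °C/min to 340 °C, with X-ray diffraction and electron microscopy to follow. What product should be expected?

That plan yields monoclinic rods. In TOPO, the same precursors added directly at 340 °C yield near-round dots of about 4 nm, so the final temperature alone does not specify the product. Diffraction points to a tetragonal phase for the dots, though it does not readily exclude a cubic one or a monoclinic minority.

To obtain dots, mix 2 mmol of each precursor in a glovebox and seal the powder in a glass vessel. Degas 10 g of TOPO under vacuum at 120 °C for an hour, then bring it to 340 °C under argon. Tip the powder into the vigorously stirred liquid against an argon counterflow. Flammable, corrosive vapors can come off quickly, so use a shield and a fume hood. Start with a two-hour hold and adjust it by following aliquots. Cool to about 80 °C, wash with acetone and centrifuge.

High-resolution electron imaging can itself convert the dots to the monoclinic form. Therefore assign the phase from the powder X-ray pattern, and use low-dose microscopy for shape.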